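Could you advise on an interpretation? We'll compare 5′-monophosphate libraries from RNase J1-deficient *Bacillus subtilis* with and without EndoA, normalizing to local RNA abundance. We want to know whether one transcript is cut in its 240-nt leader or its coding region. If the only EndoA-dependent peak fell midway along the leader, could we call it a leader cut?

The usual objection is that a peak can vanish simply because expression falls, but your normalization covers that.

You are also relying on an enzyme that recognises a single end chemistry, so other versions of the product will be overlooked. Glycan analysts likewise miss galactose in zebrafish eggs when it sits on another galactose and resists their enzyme.

Here the overlooked version is EndoA's 5′-hydroxyl product. In your strain, an unidentified activity takes two nucleotides off such ends, leaving a ligatable monophosphate, and sometimes trims further. Your peak may well lie slightly downstream of the cut.

That can't change your answer. A peak midway along the leader is about 120 nt from the coding region, and undoing any trimming only moves the cut further upstream. Run the comparison as planned, and report that result as EndoA-dependent cleavage in the leader.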